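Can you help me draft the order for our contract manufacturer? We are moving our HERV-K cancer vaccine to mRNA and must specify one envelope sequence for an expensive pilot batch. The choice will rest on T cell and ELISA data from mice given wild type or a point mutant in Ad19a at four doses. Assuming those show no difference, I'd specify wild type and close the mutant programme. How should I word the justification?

Leave the sequence open for now, because those data wouldn't justify it. In mice, a HERV-K envelope mutant can equal wild type over a range of Ad19a doses and still induce stronger T cell and antibody responses as mRNA. You could be paying to manufacture the weaker immunogen.

Order research quantities of both mRNAs in lipid nanoparticles first. Allocate roughly ten mice to each, and inject 1.5 µg intramuscularly for both prime and boost, as 50 µL per hind leg. Measure antibodies by ELISA and the frequency of splenic T cells making both IFN-γ and TNF-α after a 5-hour peptide stimulation. Expect both groups to respond less than the Ad19a animals, and rank them only against each other. Base the justification on that ranking, describing it as immunogenicity, since tumour protection needs its own experiment.

For today's draft, write: "Both sequences remain candidates. The pilot sequence will be selected after a direct mRNA prime and boost comparison in mice." Then send the order for the two small lots.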